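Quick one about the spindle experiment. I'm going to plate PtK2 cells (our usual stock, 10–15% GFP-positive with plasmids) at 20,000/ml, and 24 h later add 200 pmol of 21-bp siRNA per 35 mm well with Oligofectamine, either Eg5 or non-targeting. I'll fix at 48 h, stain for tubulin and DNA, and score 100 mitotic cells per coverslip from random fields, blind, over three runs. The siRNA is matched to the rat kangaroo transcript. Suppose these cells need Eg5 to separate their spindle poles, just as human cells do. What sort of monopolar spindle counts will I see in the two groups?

You should see a large difference. As a rough estimate, expect half or more of the mitotic cells to be monopolar with Eg5 siRNA, quite possibly the great majority, against zero to a few per hundred with the non-targeting control. Look for a single aster surrounded by a ring of chromosomes.

Your 10–15% plasmid efficiency might suggest that too few cells will take up the siRNA, but it is a poor guide. A plasmid has to reach the nucleus and be expressed, whereas a small duplex only needs to reach the cytoplasm, so siRNA usually works in far more cells. Your dose, roughly 100–200 nM depending on volume, is generous, and the sequence matches the target.

Scoring mitotic cells also works in your favour. Normal cells finish mitosis in about an hour, while monopolar cells arrest for several hours and accumulate. Even if only 15% were depleted, a fivefold longer mitosis would make them nearly half of those you count. Three runs of 100 cells will resolve that easily.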